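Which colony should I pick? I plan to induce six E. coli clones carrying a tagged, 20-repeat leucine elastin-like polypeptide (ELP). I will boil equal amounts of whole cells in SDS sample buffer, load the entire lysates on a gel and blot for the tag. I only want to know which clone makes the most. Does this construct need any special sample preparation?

Your usual preparation is fine. The time to worry about a short leucine ELP is when you warm it, cool it and rely on its dissolving again. At least one tagged 20-repeat construct stays aggregated in PBS after brief cooling to 5 °C, although much longer ones redissolve. In a temperature-cycling purification, that can put the product in the discarded cold-spin pellet. Experience varies from lab to lab, so people doing that purification should check their own pellet on a gel. Above roughly 0.4 mg/mL, they can limit warm time and bath sonicate on ice before spinning.

You, however, are loading whole cells denatured in SDS. Nothing depends on cold buffer dissolving the ELP, and no insoluble fraction is thrown away. The boiling step is ordinary denaturation in detergent, so it gives you no reason to add a cold incubation.

Match the samples by cell density, include an uninduced control and keep the blot exposure below saturation. Then pick the clone with the strongest tag band relative to total protein in its lane.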